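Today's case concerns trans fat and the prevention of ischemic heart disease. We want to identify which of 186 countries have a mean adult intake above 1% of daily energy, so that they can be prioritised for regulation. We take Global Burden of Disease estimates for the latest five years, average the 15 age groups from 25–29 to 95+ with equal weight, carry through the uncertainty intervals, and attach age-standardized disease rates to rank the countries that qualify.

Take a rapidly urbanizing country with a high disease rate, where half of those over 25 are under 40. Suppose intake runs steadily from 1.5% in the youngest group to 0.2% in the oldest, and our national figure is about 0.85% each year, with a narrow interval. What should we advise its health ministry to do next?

Before advising the ministry, we need to look at what the 0.85% represents. Equal weighting gives people aged 95 and over as much influence as those aged 25–29. The three groups under 40 receive a fifth of the weight, although they make up half of this country's adults over 25 and have the highest intake.

We can size the error from your figures. A steady decline from 1.5% to 0.2% puts the under-40 groups at about 1.4% on average. Even if the other half of the population were spread evenly across the twelve older groups, they would average about 0.71%, giving a national mean of about 1.06%. In reality, that half will be concentrated in their forties and fifties, with an average intake of roughly 1.0%. The population mean is therefore likely to be around 1.2%, which crosses your threshold.

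The narrow interval and the agreement across five years offer no protection, because the same weighting error enters every estimate. The underlying intakes are modelled and could be imprecise, but nothing here suggests they are overstated by the sixth or so needed to bring the mean back to 1%. Age-standardizing the disease rates is reasonable for ranking, but it cannot rescue a country already excluded at the intake step.

I would advise the ministry that mean adult intake is probably above the limit, at roughly 1.2% of energy, and that the high disease rate makes the country a priority for regulation. It should move towards a mandatory limit of 2 g of industrial trans fat per 100 g of total fat, or a ban on partially hydrogenated oils, with food testing to identify sources and support enforcement. Before issuing the list, we should recalculate all 186 countries and their intervals using actual age-specific populations, since other young countries may also have been missed.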